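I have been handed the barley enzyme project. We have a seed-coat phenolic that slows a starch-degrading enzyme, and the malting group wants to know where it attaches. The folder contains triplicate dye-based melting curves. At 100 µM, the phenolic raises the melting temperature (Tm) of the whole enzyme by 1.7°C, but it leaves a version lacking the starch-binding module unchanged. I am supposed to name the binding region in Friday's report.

My first impulse is to name the missing module. But if it has an exposed hydrophobic surface, many molecules could stick there weakly. Even a detergent could give a 1–2°C shift that vanishes with the deletion. More replicates or a dose series would not help me, since nonspecific binding can be reproducible and dose dependent. Above all, I need a detergent comparison and evidence of saturation.

1. I will prepare both constructs at about 7.5 µM in identical buffer and DMSO. Each gets vehicle, phenolic, a known ligand, and 100 µM CHAPS in separate wells. That is well below its critical micelle concentration.

2. I will also combine the phenolic with saturating known ligand. An extra shift would point outside that pocket without proving specificity.

3. From replicates, I will calculate ΔTm = Tm(with additive) − Tm(matched reference) and its uncertainty. If CHAPS follows the phenolic across both constructs, the melts cannot establish a site.

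4. For surface plasmon resonance, I will make twofold dilutions from about 200 µM, if soluble, and use the known ligand as a positive control. I will fit response against concentration with R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized protein response times the phenolic-to-protein molecular weight ratio.

5. I will check stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Featureless heats would leave weak binding possible.

I will name the module only if binding saturates, the stoichiometry is plausible, and the constructs agree. A detergent-like shift without saturation goes down as a domain-dependent interaction with no evidence of a specific site over the tested range. The inhibition could still be real.

Evidence for this comparison is narrow, and experience differs between labs. Detergents can push Tm down as well as up, so I must measure the direction and size on our barley constructs.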